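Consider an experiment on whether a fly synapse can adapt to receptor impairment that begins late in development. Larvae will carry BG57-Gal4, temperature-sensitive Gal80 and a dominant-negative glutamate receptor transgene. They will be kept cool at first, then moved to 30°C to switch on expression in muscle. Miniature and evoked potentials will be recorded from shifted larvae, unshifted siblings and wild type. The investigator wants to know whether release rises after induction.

Larvae carrying only a muscle driver have smaller miniature potentials and higher quantal content than wild type, with nearly normal evoked potentials. For BG57-Gal4 reared at 30°C, in muscle 6 at 0.5 mM calcium, minis are about 35–40% smaller and quantal content about 50% higher. Limited evidence suggests that the offset is absent while Gal80 represses the driver. Unshifted siblings are therefore an inadequate baseline, since lifting repression could mimic compensation without any receptor transgene.

Proceed as follows.

1. Put wild type, transgene-only larvae, and driver heterozygotes carrying Gal80 through the same shift as the experimental animals.
2. Calculate each cell's quantal content as mean evoked amplitude divided by mean miniature amplitude.
3. Compare the shifted driver control with shifted wild type to measure the offset under your schedule. Check transgene-only larvae against wild type too.
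4. Test the experimental larvae against the shifted driver control. Do not also require quantal content to differ from wild type, because a failing junction can have a wild-type value.
5. Read both amplitudes. Minis below the driver's with an unchanged evoked potential mean full compensation. Matching minis with lower quantal content could mean lost compensation or reduced baseline release.
6. Retest any failure at 25°C, omitting Gal80 so that the transgene is expressed, and verify expression. With the dominant negative, compensation relative to wild type is complete after rearing at 25°C, partial at 29°C and lost at 30°C.

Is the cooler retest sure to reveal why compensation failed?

No. A persistent defect argues against heat. Recovery is ambiguous, because cooling also weakens Gal4 activity, and omitting Gal80 changes when expression begins.

Conclude that induction raises release if quantal content exceeds that of the shifted driver control. Do not conclude from a failure at 30°C alone that older synapses cannot adapt.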